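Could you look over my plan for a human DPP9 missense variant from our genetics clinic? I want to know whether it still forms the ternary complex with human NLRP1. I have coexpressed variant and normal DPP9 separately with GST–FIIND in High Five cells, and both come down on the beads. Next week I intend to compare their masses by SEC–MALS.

Remake both preparations with separately expressed UPA, or even normal DPP9 will look defective. FIIND stays assembled after cutting itself, leaving almost no free UPA for ternary assembly. Your beads detect weak binary binding that will disappear during SEC–MALS.

Coinfect with SUMO–UPA, placing residue 1213 immediately after SUMO. Not every lab sees the same behavior, so first test normal DPP9 with and without this construct. Its mass should shift from about 200 kDa to a leading peak around 250–265 kDa. Only then ask whether your variant makes that shift.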